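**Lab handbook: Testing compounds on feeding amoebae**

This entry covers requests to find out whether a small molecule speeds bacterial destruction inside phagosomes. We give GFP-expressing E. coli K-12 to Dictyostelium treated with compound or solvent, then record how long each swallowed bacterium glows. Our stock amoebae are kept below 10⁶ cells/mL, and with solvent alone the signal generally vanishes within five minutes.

1. **Lengthen the solvent baseline before testing anything.** A process lasting only a few frames can hide an active compound. Try untreated amoebae grown to 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Dense growth can slow Klebsiella destruction severalfold, but the mechanism is unknown, so this step must confirm that it works for E. coli.

2. **Adopt the lowest density giving a 15–20 minute median with normal crawling and feeding.** This gives compounds time to save. If no density qualifies, the approach does not suit this pairing.

3. **Split one culture between compound and solvent.** Unequal densities could create false hits.

4. **Capture five planes, 3 µm apart, every 30 seconds for two hours.** Stacks distinguish destruction from defocusing.

5. **Plot Kaplan–Meier curves from engulfment.** Censor bacteria still glowing when last seen, since dropping them understates survival.

6. **Compute 100 × solvent area / compound area over 0–75 minutes for each independent run.** Scores above 100 indicate acceleration.

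7. **Verify similar uptake and report the density.** Hits may not carry over to sparse cultures.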